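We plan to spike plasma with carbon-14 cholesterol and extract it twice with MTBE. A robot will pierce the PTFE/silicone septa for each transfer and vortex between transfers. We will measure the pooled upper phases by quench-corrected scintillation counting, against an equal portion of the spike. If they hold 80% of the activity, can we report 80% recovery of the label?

Yes, after considering the pierced liner. A broken facing lets solvent extract the layer behind it, so your MTBE will probably pick up silicone. To mislead you, though, that material must affect the measurement. In LC-MS it can, by suppressing ionization and occupying fragmentation scans, which is why that work calls for plain PTFE discs and a conical side-port needle.

You are counting radioactive decays. Silicone adds no meaningful activity, and your quench correction already handles changes in counting efficiency. Keep the septa that you have, subtract the usual counter background, divide the extract's activity by that of the spike, and report the recovery with its spread across replicates.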